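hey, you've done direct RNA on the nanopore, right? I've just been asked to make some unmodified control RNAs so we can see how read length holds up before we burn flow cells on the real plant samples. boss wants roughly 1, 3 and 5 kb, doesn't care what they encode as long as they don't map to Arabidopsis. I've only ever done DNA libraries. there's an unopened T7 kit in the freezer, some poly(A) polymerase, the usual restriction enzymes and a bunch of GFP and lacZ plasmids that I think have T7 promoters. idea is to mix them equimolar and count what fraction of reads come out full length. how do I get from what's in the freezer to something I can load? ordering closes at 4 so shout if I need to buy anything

You can probably get 1 and 3 kb from one T7 lacZ plasmid cut at different distances from the promoter. For the 5 kb, avoid running into the replication origin: T7 can stop inside pUC-type origins, leaving much of your RNA short. Check the map now for promoter direction, sites and distance to the origin. If nothing fits, order a T7-tailed forward primer and three reverse primers to PCR an origin-free stretch (lambda DNA is a handy source), with only one T7 promoter per template. Cloning extra DNA ahead of the origin also works.

Before 4, make sure you have DNase I, ATP, RNA cleanup columns, Qubit RNA and TapeStation reagents, and the direct RNA kit with its listed extras (ligase, reverse transcriptase, RNA beads). It needs RNA flow cells too.

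1. Digest 5 µg per size, leaving blunt ends or 5' overhangs. Confirm complete cutting and purify. PCR templates just need cleanup.
2. Transcribe 1 µg per 20 µl for two hours at 37°C, assembling at room temperature with RNase-free supplies.
3. Add DNase for 15 minutes, clean up and check for single bands, since any template can hide a stop and truncated input will look like sequencing failure.
4. Tail 5 to 10 µg with 5 units of poly(A) polymerase and 1 mM ATP for 30 minutes at 37°C. Clean up and recheck.
5. Mix 1:3:5 by mass for roughly equimolar, then start the library prep with the protocol's poly(A) input.

Reads start at the 3' end, so assign nested RNAs by that end. Count reads reaching within about 50 nt of the 5' end as full length, as the last few bases are normally missed.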